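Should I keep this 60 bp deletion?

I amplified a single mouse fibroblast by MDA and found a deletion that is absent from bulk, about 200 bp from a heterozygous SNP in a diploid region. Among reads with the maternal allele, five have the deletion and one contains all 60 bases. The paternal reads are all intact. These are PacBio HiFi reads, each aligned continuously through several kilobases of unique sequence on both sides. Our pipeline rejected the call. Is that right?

Short reads across a true deletion can masquerade as reference when they are mismapped or badly clipped, which is why short-read analyses should forgive one apparent exception. Your exception, however, is an accurate long read, anchored on both sides, that actually contains the 60 bases. Clipping cannot explain that.

Read it the usual way: the amplified DNA holds both intact and deleted molecules with the maternal allele, although the cell had only one maternal copy. That is what an amplification artifact would produce, so leave the call rejected.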